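Microbiologists reasonably expect a protein with a mutated secretion motif to stay inside the cell. In mycobacteria, however, such a protein can vanish from the medium and still appear in surface extracts. Why is unsettled, but the warning travels well: a measure intended to abolish a process may leave a substantial part of it running.

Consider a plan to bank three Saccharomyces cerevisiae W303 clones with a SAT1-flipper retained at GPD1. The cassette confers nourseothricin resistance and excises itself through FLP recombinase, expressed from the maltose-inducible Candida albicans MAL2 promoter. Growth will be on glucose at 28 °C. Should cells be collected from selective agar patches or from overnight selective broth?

Here, too, the machinery remains present and is merely presumed inactive. Glucose stands in for the motif mutation, and FLP expression for the lingering surface signal, though the likeness is only one of pattern. The promoter leaks in this species, probably causing a steady loss of resistant cells. Sound clones may therefore look like failures.

Experience with the cassette decides between the methods: growth is poor in nourseothricin broth, whereas selective agar works. Choose the patches. Use YPD plates containing 10 or 75 µg/mL nourseothricin, at a level that prevents growth of the parent. Spread one colony per clone over about 2 × 2 cm, incubate for one to two days, and scrape into 15% glycerol for storage at −80 °C.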